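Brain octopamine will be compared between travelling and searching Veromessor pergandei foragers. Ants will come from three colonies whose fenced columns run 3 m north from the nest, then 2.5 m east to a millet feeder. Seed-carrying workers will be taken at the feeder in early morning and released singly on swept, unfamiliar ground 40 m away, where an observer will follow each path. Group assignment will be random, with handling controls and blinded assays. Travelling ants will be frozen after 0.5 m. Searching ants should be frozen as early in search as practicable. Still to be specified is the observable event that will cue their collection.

The cue must be recognisable as it happens and must separate searching from directed travel. A fixed distance is the simplest candidate, since the feeder lies about 3.9 m from the nest in a straight line. However, displaced ants on unfamiliar ground, particularly column foragers deprived of their trail odour, may run only part of the expected distance. Any fixed mark would collect some ants still travelling and others well into search.

A pause is also unsuitable, because a worker may stop to adjust her seed or recover from handling. Waiting for several complete loops would remove the ambiguity, but would let octopamine change with time spent searching, defeating the aim of early collection.

The conventional cue is the first sharp turn after a straight run. It works for solitary desert foragers that follow a single vector home. Veromessor pergandei, however, normally returns in stages by way of its column, and these columns contain a right angle. The familiar return runs 2.5 m west and then 3 m south. A displaced worker might take the direct southwesterly line, but she might instead head west and then turn south, reproducing the route. That turn would satisfy the conventional rule while she was still travelling. Whether ants will do this without pheromone is uncertain, but it would put travellers in the searching group, and neither randomisation nor blinded assays would expose the error.

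Turning back distinguishes the two states under either strategy. Neither the direct line nor the two-leg route requires a heading much more than 90 degrees from the initial course, whereas the first search loop soon does.

Collection will therefore be cued by the first turn-back, defined as a heading at least 135 degrees from the ant's own initial settled direction, held for about 10 cm to exclude stumbles. This costs a few seconds relative to the first turn and is very likely to mark true search.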